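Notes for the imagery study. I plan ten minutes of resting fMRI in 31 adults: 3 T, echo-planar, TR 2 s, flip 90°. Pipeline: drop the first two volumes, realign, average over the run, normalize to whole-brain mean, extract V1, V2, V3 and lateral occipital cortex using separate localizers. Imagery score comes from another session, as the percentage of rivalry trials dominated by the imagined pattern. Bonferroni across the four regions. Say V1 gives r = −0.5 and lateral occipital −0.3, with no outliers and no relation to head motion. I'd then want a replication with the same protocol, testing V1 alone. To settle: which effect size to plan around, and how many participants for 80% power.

Are two discarded volumes enough? Yes. A 90° pulse resets longitudinal magnetization, so it is essentially steady from the second volume, and any residue is diluted across 298 volumes. Keep the pipeline.

For planning, r = −0.5 would need about 29 people, but its 95% interval runs from roughly −0.18 to −0.73, and the best of four regions tends to be overestimated. The lateral occipital value is nonsignificant and doesn't estimate the V1 effect. Shrinking V1 to about −0.35 is a reasonable judgement. With one test at two-sided α = 0.05, Fisher's z gives n ≈ (2.80/0.365)² + 3.

Plan around r = −0.35, with about 62 usable participants.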